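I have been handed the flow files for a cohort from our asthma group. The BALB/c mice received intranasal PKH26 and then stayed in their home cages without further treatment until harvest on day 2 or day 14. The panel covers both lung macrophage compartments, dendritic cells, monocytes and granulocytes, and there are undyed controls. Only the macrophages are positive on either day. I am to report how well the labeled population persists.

Do I need an intermediate harvest? That matters when allergen challenges drive macrophage turnover, because dendritic cells can then carry dye briefly and look clean again by the end. These mice received nothing after labeling, so there is no challenge period for the two harvests to miss. The early and final checks will do.

I will set thresholds on the undyed controls, divide positive cells by total cells in each macrophage compartment, and compare day 14 with day 2. I will report those fractions with the counts, as planned.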